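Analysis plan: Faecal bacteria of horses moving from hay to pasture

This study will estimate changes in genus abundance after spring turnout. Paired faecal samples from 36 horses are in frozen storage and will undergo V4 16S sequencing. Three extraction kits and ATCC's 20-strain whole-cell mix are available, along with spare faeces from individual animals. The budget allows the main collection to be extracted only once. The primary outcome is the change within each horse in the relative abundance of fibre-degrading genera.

The outcome depends on extraction, so the kit will be fixed before study samples are thawed. Closeness to the ATCC label alone will not decide it. That product can overstate Bacillus roughly fivefold under otherwise reliable methods, and selecting against the excess could favour a kit that under-recovers genera we need.

**Pilot.** Every kit will process duplicates of the ATCC mix and of a gut-like whole-cell mock from an independent supplier. Each will also process blanks and unpooled, split faeces from four horses. A matching DNA standard will identify errors introduced after extraction.

**Calculations.** Cell fractions will be multiplied by 16S copy numbers and normalised to sum to one. Observed-to-expected ratios and Bray-Curtis dissimilarities will be computed by genus. Undetected genera will be reviewed for poor priming, as with Cutibacterium, or incomplete classification, as with Salmonella. Working tolerances will be about 1.5-fold for DNA and threefold for cells.

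**Decision rules.** A mock that all kits severely distort in the same way will be reported but excluded from ranking, provided that they recover the other. Lysis will not be altered to reproduce its stated composition. A kit that fails both mocks while others pass will be set aside. If all kits fail both, work will pause while the common steps are examined.

**Selection.** Remaining kits will be ranked on interpretable mock results, blank contamination and handling effort. Differences between kits within a horse must be much smaller than differences between horses.

**Main analysis.** The selected kit will process all samples, with each horse's pair in one batch. Paired changes in centred log-ratio abundance will be tested with false discovery rate control.

**Limitations.** Support for the tolerances and the Bacillus excess is slight. Any anomalous genus will be checked by qPCR and in a second lot where feasible. Bias shared by all three kits may remain undetected.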